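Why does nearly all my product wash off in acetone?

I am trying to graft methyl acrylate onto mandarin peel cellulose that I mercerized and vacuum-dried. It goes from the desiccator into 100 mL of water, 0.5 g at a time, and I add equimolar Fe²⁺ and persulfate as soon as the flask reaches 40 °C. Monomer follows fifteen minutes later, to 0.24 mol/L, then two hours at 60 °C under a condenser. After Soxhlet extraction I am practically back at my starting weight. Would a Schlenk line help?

Best answer: Weights like yours arise when little polymer becomes attached to the cellulose, so that extraction removes whatever formed loose in the liquid. The likely cause is your move from desiccator to reaction. Mercerization swells the fiber, but drying probably closes its pores again, and a brief warm-up leaves most sites out of reach.

Stir your 0.5 g slowly in the 100 mL of water for a full 24 hours at room temperature. Then carry on in that liquid, in the hood, with everything else unchanged. This alone can turn a negligible gain into one approaching the fiber's own weight.

Leave the Schlenk line for now. Oxygen inhibits many radical polymerizations, but this system appears to tolerate air in a flask with a condenser. Keep the iron equimolar too, since reducing it for fear of radical scavenging can make things worse.

The evidence is narrow, so check with duplicate soaked and unsoaked flasks, comparing extracted mass gain as a percentage of starting dry mass. Lengthen the soak until it brings no further improvement.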